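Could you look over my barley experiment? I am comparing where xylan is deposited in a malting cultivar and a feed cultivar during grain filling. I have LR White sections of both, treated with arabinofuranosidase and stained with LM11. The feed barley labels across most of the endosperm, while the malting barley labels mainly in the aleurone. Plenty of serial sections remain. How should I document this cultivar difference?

First find out whether it survives NaOH. Cultivars could differ in antibody access while having the same xylan distribution. In oat, walls under the aleurone stay dark after arabinose removal yet label strongly after alkali, probably through loss of acetyl groups. That knowledge comes from qualitative oat imaging, so barley needs its own check.

1. Soak sections of both cultivars in 2 M urea for 30 minutes, then rinse thoroughly with PBS.
2. Pilot NaOH around 0.1 M for 30–60 minutes at room temperature. Keep the mildest condition giving maximal labeling without section damage.
3. Alongside, run buffer, arabinofuranosidase and lichenase comparisons. Barley is rich in mixed-linkage glucan, which can also obstruct binding.
4. Rinse until neutral, block, and stain with LM11 as before.
5. Confirm that xylanase digestion and competition with wheat arabinoxylan each eliminate labeling on alkali-treated sections.

Compare matching regions at one exposure. If the malting endosperm fills in, report a difference in accessibility. If it stays dark, check dissected tissue chemically before claiming that xylan is missing.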